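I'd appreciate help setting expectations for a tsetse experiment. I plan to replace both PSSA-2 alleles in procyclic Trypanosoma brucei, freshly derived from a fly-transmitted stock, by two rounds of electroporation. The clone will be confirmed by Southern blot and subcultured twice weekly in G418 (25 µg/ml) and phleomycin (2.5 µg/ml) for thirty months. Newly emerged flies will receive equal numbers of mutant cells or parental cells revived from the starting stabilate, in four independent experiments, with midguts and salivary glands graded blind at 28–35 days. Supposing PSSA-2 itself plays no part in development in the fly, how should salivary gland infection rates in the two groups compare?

The two groups differ in culture history as well as genotype. Thirty months of twice-weekly subculture is about 260 passages. At roughly three to five doublings per passage, the mutant will have undergone around a thousand generations, while the revived parent will have undergone very few.

An unrelated mutation could be fixed during electroporation and cloning, and a Southern blot would miss it. However, those steps last only weeks and would have to hit something relevant to transmission, which makes this the smaller risk. Prolonged culture applies sustained selection for growth in medium, with none to preserve migration, differentiation or gland colonisation. A variant with just a 2% advantage per generation can rise from one in a million to dominance in roughly 700 generations. Procyclic T. brucei kept in long-term culture commonly loses the ability to mature in flies, often while still infecting the midgut.

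Even competent stocks typically give gland infections in only a minority of flies, so a decline can readily take the count to zero. Four experiments with the same clone would simply reproduce that defect.

The mutant should therefore give markedly fewer salivary gland infections than the parent, possibly none, even if PSSA-2 is irrelevant, and midgut rates may be much closer. To test the gene, freeze independent knockout clones as soon as they are verified and infect flies at low passage, alongside equally passaged parental cells and an add-back line. In the thirty-month clone, restoring PSSA-2 would be expected not to rescue gland infection.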